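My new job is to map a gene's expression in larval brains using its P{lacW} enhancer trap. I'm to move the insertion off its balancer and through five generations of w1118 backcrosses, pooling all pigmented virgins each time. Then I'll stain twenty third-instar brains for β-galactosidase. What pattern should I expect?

The pool will be defined by a label that doesn't distinguish one insertion from another. If a chromosome bears two labelled elements, recombination turns one apparent genotype into three, and all pass the same test.

Should this stock hide another P{lacW}, my carriers might show the gene's pattern, an unrelated pattern, or both. I could mistake that mixture for variable expression. Taking only the reddest wouldn't fix it: in jeb[k05644], orange marks the intended insertion and red a second one, and each is homozygous lethal.

So I can't predict a pattern until I know what I'm staining. I'll compare eye shades in age-matched females every generation and breed each shade separately, down to the palest. After they lay, I'll test the founders by PCR from the transposon into the flanking gene. I'll stain a positive line once its carriers give one pigmented shade and it passes a final PCR.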